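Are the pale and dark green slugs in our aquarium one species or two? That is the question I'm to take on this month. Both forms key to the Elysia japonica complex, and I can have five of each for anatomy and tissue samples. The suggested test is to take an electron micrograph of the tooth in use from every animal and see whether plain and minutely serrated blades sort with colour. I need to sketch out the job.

Each of those micrographs would catch whichever tooth happened to be in service, between the unused teeth of the ascending limb and the retired ones of the descending limb. I can't assume that the others match it. Elysia aowthai, in this same complex, can have plain and finely denticulate blades in one radula, so I must check whether ours do.

I'm tempted to skip the retired teeth as worn, but they can show denticles when the active tooth doesn't. The evidence for that is thin, though it fits poorly with simple smoothing over time, and the real cause is unknown.

At the SEM I'll map each radula in one wide shot, then compare active and descending edges, logging positions from the active tooth. Any mixture gets reported with pictures of both states. An apparently plain radula gets every clean, whole, visible edge examined in both limbs, with my coverage noted.

Serrations alone won't decide between one species and two. I'll compare tooth tips, pericardium, dorsal sinuses and DNA for both colour forms too.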